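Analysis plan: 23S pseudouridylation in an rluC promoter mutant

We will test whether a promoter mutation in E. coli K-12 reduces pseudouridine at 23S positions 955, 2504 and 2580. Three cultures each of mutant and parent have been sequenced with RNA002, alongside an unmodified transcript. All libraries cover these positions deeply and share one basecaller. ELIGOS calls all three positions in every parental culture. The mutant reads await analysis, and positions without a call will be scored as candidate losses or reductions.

Basecalling errors reveal a modification only where it disturbs the signal enough, and this varies between sites of identical chemistry. An absent call is therefore uninformative at a site that wild type also fails to show, as is usual for 23S m6A1618. Here all three targets are called in every parental culture. Scoring will proceed as proposed, with no target excluded.

1. Mutant reads will be compared with the transcript using the same settings as the parent. The starting thresholds are an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, with any tuning done on parental sites only. The odds ratio divides the error-to-correct ratio of native RNA by that of the transcript.
2. We will inspect about five nucleotides on both sides of each target, noting any other known modifications in that window. Neighbouring calls will not be counted as new sites.
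3. Any target without a call in the mutant will be reported as a candidate loss or reduction.
4. Error rates will be plotted for each culture. A fall to the transcript's level will support loss, and a partial fall will suggest reduced modification. An unchanged rate will be read as a threshold artefact if the call is missing. Because the rates are semiquantitative, we will not convert them to percentage occupancy.
5. We will verify the sequence of rluC and its promoter. Changes will be confirmed with a site-specific assay suited to pseudouridine, such as CMC treatment followed by primer extension, ideally with knockout and complemented controls.

Conclusions will cover these three positions only. Detection results are mixed across laboratories, so anyone reusing this plan should check the calls in their own parent, particularly after changing the sequencing chemistry, basecaller or detection program.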